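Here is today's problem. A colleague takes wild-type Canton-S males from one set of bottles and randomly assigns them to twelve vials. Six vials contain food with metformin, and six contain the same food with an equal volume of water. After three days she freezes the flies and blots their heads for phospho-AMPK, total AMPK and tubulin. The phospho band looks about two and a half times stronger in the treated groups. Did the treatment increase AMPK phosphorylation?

Some of you will hesitate at that number, because there is a setting in which a two- to threefold rise in fly heads tells you very little. When you use Gal4 to drive an RNAi hairpin in neurons, phospho-AMPK can go up that far even if the hairpin has no target. There you have to compare your knockdown with flies driving a non-targeting hairpin.

But look at what is in her vials. These are Canton-S flies eating a drug. Nobody has induced RNAi, so that concern has no foothold here. The groups differ in what was added to the food, and the water vials are exactly the control she needs.

So let's analyze it in the normal way. First, make sure that treated and untreated samples ran together and that no band is saturated. Second, subtract the background, and divide each phospho signal by the total AMPK signal for that sample. Third, compare total AMPK with tubulin, so that you know whether the abundance of the protein moved too.

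Fourth, count your replicates. How many does she have? She has six per group, because the food was given to vials. Putting more heads in a tube or loading a lysate twice does not increase that number.

Fifth, take logs of the ratios and compare the groups with a two-sample t test. If she needed several gels, use a linear model with gel as a block. Finally, exponentiate the difference and its confidence limits, which gives you a fold change with an interval.

If that interval sits above one, her answer is yes: the metformin food raised AMPK phosphorylation in the head. How it did so, including whether the flies ate less, is a question for another experiment. She can report the full increase over the water group.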